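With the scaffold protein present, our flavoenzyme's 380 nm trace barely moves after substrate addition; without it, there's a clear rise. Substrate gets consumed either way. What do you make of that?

My best bet is that the scaffold changes which flavin state accumulates during turnover. A rise at 380 nm often means anionic semiquinone, so the scaffold may speed its onward reaction or destabilise it. A C4a flavin adduct also absorbs there, particularly relevant if this is a monooxygenase, so one wavelength won't identify it.

I'd consider these explanations, in order:

- The intermediate still forms but is consumed faster. Stopped-flow under single-turnover conditions may catch it, especially at 4 to 10 °C.
- Semiquinone accumulates but is hidden. Hydroquinone formation or NADH consumption can offset its rise, and binding may lower its own absorbance, biasing fits based on free-protein spectra. That depends on the protein pair, so mix preformed semiquinone anaerobically with scaffold and compare with the dilution-corrected sum of their spectra, checking for radical loss by EPR.
- The rise finishes during mixing. Compare the absolute starting absorbance with a shot against buffer, since a flat but raised trace would give this away.
- The rise comes from a product or side product that the scaffold suppresses or redirects. Check whether it persists after the substrate has gone and passes through a spin filter.
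- Scaffold scattering or background absorbance masks the change. Run a scaffold-only blank and keep total absorbance below about 1.

The quickest discriminator is to collect full spectra from 300 to 700 nm, with and without scaffold, using around 10 to 20 µM enzyme. Measure initial rates and product yield alongside, because substrate disappearing in both cases doesn't establish equal activity or coupling. Before concluding that the scaffold lowers the radical yield, count spins by calibrated EPR with and without it, freezing both when the scaffold-free signal peaks.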